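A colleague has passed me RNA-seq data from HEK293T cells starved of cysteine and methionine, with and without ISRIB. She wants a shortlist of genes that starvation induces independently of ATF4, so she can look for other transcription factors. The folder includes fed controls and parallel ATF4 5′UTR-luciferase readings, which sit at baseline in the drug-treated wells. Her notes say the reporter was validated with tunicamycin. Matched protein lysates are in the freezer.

The obvious move is to call every gene still induced with ISRIB independent of ATF4. But under this starvation, ISRIB can silence the weak reporter response while ATF4 protein stays partly elevated, regardless of tunicamycin validation. That remainder could drive my shortlist.

Evidence on how much remains is thin, so I'll blot her lysates first. For bands and luciferase separately, I'll calculate (starved − starved with ISRIB)/(starved − fed), checking that induction clears noise. If the blot shows partial inhibition, I'll label those genes "ISRIB-resistant" and request an ATF4 knockout before claiming independence.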